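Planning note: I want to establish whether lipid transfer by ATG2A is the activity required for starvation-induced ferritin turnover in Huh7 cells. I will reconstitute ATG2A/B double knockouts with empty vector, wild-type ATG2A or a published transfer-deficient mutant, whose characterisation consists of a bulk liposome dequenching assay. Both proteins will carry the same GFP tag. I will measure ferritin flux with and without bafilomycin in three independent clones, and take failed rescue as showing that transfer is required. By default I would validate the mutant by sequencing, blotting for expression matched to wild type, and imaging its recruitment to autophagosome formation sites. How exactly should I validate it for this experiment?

Your conclusion rests on failed rescue, so the mutant must have lost transfer while retaining the other things ATG2A does. Sequencing and matched expression exclude the wrong construct and insufficient protein. The shared tag and wild-type rescue control for GFP interference, and three clones make a clonal accident unlikely. Residual transfer would mainly complicate a successful rescue, so it is a lesser threat to your proposed inference.

Recruitment is useful, but it only shows that the protein arrives. ATG2A also tethers membranes and binds ATG9A and WIPI4. A mutant could reach formation sites through one intact contact yet fail to bridge the ER and phagophore, particularly if multiple substitutions distort its long hydrophobic groove. It would pass all your default checks and fail to restore ferritin turnover.

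The published assay does not exclude this. Bulk dequenching depends on membrane binding and tethering as well as lipid movement through the protein, and it can also report fusion. A tethering defect could therefore explain both the original low signal and your failed rescue. Repeating dequenching alone would preserve that ambiguity, while LC3 or p62 flux would be impaired under either explanation.

The real risk is thus that you attribute a broader loss of function to transfer, and I would add two checks before the ferritin experiment. First, compare purified, monodisperse mutant and wild type for tethering and transfer on the same liposomes across a protein titration. Measure tethering independently by light scattering, and include a dithionite control for fusion in the transfer assay. You need reduced transfer at concentrations where tethering is equivalent. Second, confirm comparable ATG9A and WIPI4 binding by co-immunoprecipitation from your starved, reconstituted cells.

If the mutant passes these alongside your default checks, failed rescue is good evidence that transfer is required. If it fails either, use another allele, because this one could show only that ferritin turnover needs functional ATG2A.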